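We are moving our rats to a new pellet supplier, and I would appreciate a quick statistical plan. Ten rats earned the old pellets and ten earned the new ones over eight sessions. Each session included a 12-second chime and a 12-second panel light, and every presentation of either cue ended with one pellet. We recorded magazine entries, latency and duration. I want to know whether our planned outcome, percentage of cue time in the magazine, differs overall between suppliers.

The usual analysis compares magazine time, and its weakness appears when you ask whether rats distinguish a rewarded cue from an unrewarded one. Some show that knowledge through quicker or more numerous entries, so time misses their learning. In that design you would report all three measures and add first principal component scores from each rat's standardized trials.

Your chime and light, however, both deliver one pellet every time. There is no reward discrimination for time to overlook, and your question concerns overall level. Standardizing within rats would set every animal's mean to zero and remove the very difference you want to estimate.

Go ahead with your planned outcome:

1. Divide seconds in the magazine during each cue by 12 and multiply by 100, retaining trials with no visit as zeros.
2. Take each rat's mean for each cue and session.
3. Run a mixed ANOVA with supplier between subjects and cue and session within subjects.
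4. Report the supplier main effect as a difference in percentage points with its confidence interval, and show the session curves.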